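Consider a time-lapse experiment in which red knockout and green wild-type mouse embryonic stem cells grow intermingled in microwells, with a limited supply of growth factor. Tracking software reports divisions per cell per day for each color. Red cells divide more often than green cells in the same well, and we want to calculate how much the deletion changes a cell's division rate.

Start with what sets each rate. Let b be the green rate beside wild-type neighbors, t the effect of the red label, and d the deletion's effect under competition. Because the cells share a supply, knockouts may also change the green rate by n.

The red mean is then M = b + t + d, and the green mean is Rm = b + n. Their difference, t + d − n, cannot isolate d.

Now add parallel wells containing red wild-type cells and the same green preparation, matching ratio, density and medium. These give W = b + t and Rw = b. Subtracting their gap removes the label effect:

(M − Rm) − (W − Rw) = d − n.

Slower neighbors therefore still look exactly like faster knockouts. Only comparing each color across well types separates them:

d = M − W, and n = Rm − Rw.

Replicate both mixes equally and estimate confidence intervals from independent cultures, blocking by experiment. The algebra does not predict the size of n. Read the corrected gap as d only if the interval for n excludes a meaningful share of it.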